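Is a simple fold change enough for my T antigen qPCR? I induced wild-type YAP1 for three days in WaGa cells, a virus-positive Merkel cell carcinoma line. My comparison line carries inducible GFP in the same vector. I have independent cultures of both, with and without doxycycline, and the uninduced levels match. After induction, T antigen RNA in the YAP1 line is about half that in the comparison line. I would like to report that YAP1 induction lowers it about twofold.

Yes, the ordinary comparison is right for that claim.

Fold changes in this system become misleading when the denominator is a TEAD-binding mutant such as YAP1 S94A or WWTR1 F52A. Those proteins can raise T antigen expression, so the gap between mutant and wild-type can combine an increase with a decrease. Your denominator is induced GFP in the same vector. It has none of YAP1's interaction domains, and it accounts for doxycycline exposure and induction of a foreign protein. There is no mutant contribution to remove, so go ahead as usual.

1. Average the technical replicates for each culture, and check that your reference gene is stable across conditions.

2. Calculate ΔCt = Ct(T antigen) − Ct(reference) for each independent culture.

3. Calculate ΔΔCt as the mean ΔCt of induced YAP1 cultures minus the mean ΔCt of induced GFP cultures. Show the uninduced values too. Since they match, adjusting for them would barely change the answer.

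4. Convert to relative expression with 2^(−ΔΔCt), provided both primer pairs amplify with close to 100% efficiency. A ΔΔCt of one cycle corresponds to half as much RNA.

5. Run a two-sided test on the ΔCt values, pairing cultures if they were set up in matched batches. Give a confidence interval with the fold change. A twofold decrease can miss significance by qPCR, so use your present variance to size any confirming experiment.

6. If you also want to describe the protein, blot for large T around day 6 and check that it agrees with the RNA. Use enzymatic dissociation for any cell counts, as YAP1 makes these cells clump tightly.

If the interval supports it, write that YAP1 induction lowered T antigen RNA about twofold relative to induced GFP. That is the expected size. Whether the effect requires TEAD, or is direct, is a separate question that your sentence does not claim to answer.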